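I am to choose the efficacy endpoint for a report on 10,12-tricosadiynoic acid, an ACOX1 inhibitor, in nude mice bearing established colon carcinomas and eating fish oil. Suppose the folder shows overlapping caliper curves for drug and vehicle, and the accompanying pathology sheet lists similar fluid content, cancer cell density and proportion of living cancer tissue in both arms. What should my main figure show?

My first thought is of established FaDu carcinomas in fish-oil-fed nude mice, where this compound depletes non-necrotic cancer cells in sections while calipers register nothing. Size misleads when equally large tumors have different contents.

Here, though, the pathology sheet would already answer that concern. With fluid, cell density and living fraction alike across arms, a cubic millimeter represents about as much cancer in either one. I need no further staining. I will plot caliper volume with confidence intervals and report no detectable effect on growth.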